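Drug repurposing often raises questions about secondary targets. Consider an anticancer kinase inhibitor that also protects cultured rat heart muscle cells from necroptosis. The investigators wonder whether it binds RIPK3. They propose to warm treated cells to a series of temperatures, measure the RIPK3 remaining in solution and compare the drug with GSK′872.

This question is better built around recombinant rat RIPK3 kinase domain. GSK′872 inhibits purified RIPK3 without detectably moving its melting curve in mouse or human cells, so an unchanged cellular curve cannot exclude binding. Rat cells may differ, but that needs checking against vehicle. Measure dye-based melting of the purified domain, titrating the drug threefold down from 30 µM beside 30 µM GSK′872, then confirm with a kinase activity assay. Stabilization together with inhibition supports binding. Accept a negative result only where GSK′872 responded.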